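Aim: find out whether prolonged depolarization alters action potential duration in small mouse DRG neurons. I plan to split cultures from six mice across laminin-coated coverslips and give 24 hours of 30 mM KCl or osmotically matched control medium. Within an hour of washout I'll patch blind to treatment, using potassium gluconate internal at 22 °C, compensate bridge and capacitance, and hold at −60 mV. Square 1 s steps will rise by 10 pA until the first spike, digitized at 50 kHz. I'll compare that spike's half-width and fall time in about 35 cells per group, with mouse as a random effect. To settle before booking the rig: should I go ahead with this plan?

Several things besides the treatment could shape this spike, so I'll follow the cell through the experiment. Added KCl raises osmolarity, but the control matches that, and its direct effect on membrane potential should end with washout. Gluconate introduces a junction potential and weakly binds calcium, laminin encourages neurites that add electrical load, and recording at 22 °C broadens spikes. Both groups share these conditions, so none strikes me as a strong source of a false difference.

Then comes the current step. Is its first spike the right one to measure? Firing delay and injected current can affect width somewhat, but each cell starts at −60 mV and receives only just enough current to fire, so the groups are compared by the same standard rule. Using the first spike also avoids broadening from earlier firing.

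I would hesitate if you wanted to judge excitability. An abrupt step can outrun sodium channel inactivation and draw one spike from a cell that would fail on a slow ramp, making it look normal. Your aim is duration, though, and that one spike supplies both half-width and fall time, amply resolved at 50 kHz.

I would book the rig and go ahead as planned, comparing the first spike at rheobase in about 35 cells per group.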